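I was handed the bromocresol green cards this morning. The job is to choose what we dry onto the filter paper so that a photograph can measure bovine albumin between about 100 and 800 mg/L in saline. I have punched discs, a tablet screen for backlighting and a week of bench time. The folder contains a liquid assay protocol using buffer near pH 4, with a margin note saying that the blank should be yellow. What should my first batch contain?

I will start with 2.5 mM dye in 10 mM citrate at pH 5. Copying the liquid protocol is tempting, but on paper its acidity could cost me a factor of two or three in slope. The solution pKa is a poor guide when I do not know the pH inside a rewetted disc, particularly with so little buffer relative to dye.

I will calibrate pH 4, 5 and 6 together in triplicate, taking red values at 15 minutes. The decision rests on steepness, linearity across my range and detection limit (3.3 × intercept SD/|slope|). Yellowness alone decides nothing. I expect pH 6 may be steep over too narrow a range.

Then I will vary the citrate. I must resist adding plenty for safety, because 50 mM can weaken the response and 100 mM can curve it. A big change means revisiting pH.

Last come standards in the actual sample liquid and spiked samples, since buffered samples could read high. This recipe has thin support, so my own curves get the final say.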